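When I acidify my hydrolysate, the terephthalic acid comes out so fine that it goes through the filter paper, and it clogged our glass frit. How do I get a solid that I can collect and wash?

Acidify it hot and slowly, then let the solid age. Adding acid quickly to cold hydrolysate creates huge numbers of tiny particles, while heat and slow addition let them grow.

First remove residual PET while the solution is still at pH 8 or above. Heat to 80 to 90 °C for about 15 minutes and filter or spin again, because coagulated enzyme also clogs frits. With the clear solution at that temperature, stir in roughly 1 M sulfuric or hydrochloric acid over 30 to 60 minutes in a hood. Slow down at the first cloudiness, usually around pH 5 to 6, and finish at pH 2 to 3. Keep it hot and covered for another hour, then cool over several hours.

Collect on fine paper using gentle vacuum, pouring the first cloudy filtrate back through the cake. Wash with warm, slightly acidified water, then plain water, and dry at about 80 °C. Save a little to seed the next batch as cloudiness begins.

If it is still too fine, centrifuge at 5,000 to 10,000 g for 15 minutes and wash by resuspending and spinning. For small batches, this is often easiest anyway.

Your current batch can be redissolved with NaOH at pH 9 and reprecipitated. The frit should clear with cold dilute NaOH, followed promptly by plenty of water.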